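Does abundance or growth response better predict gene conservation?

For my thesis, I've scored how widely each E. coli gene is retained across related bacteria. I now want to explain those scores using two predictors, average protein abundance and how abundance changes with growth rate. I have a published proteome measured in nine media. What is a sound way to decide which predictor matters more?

The standard move is to take means and slopes from that one proteome and compare standardized coefficients, but this tilts the contest toward abundance. Means settle with few conditions, whereas one study's slopes are unreliable even in direction. A noisy predictor's coefficient shrinks, so a real effect could disappear.

Improve the slopes first. Assemble every available wild-type, steady-state series with a twofold or wider spread in growth rate, on common gene names and copy fractions. Fit ln(fraction) against growth rate separately per series, using three or more conditions. For each gene covered by most series, merge the slopes k using their standard errors: Σ(k/SE²)/Σ(1/SE²). Watch for tiny series taking nearly all the weight.

Next, find out whether the contest has become fair. At several sample sizes, pick conditions at random about 100 times, reconstruct both predictors and rerun your conservation model. Plot both standardized coefficients against the number of conditions. If abundance has plateaued while growth response keeps gaining, the latter is probably still underestimated, and you should hold off declaring abundance the winner.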